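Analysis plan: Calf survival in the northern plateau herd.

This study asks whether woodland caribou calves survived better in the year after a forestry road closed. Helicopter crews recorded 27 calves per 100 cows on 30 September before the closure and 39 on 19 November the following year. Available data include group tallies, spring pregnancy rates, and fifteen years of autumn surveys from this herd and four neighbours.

**Rationale.** The surveys fall 50 days apart in the season. Observed ratios can increase during autumn despite mortality, possibly because cows with calves enter detectable groups last. We will therefore not treat the raw gain as a minimum. Because support for this pattern is observational and geographically narrow, we will estimate it locally.

**Model.** Historical ratios will be fitted as intercept + b × day of year + c × year, with herd as a random intercept. Growing and declining periods will have separate fits. We will plot date against year to verify that their effects are separable.

**Primary comparison.** With 30 September as the reference, the adjusted difference is 12 − 50b calves per 100 cows. We will evaluate it at the estimate and both confidence limits of b, regardless of significance, resampling groups to include sampling error.

**Survival.** Each adjusted ratio, expressed per cow, will be divided by that spring's pregnancy proportion, assuming negligible cow mortality.

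**Decision rule.** If timing and sampling error together could account for the difference, we will report that a change in survival is not established.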